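How can a test be positive when the thing sought is missing? I've been reading about mice inoculated with Staphylococcus aureus. Routine typing reads just seven genes, and bacteria already living in the animals can share that type. Every mouse may then seem colonised by a strain that never took hold.

Stool DNA from people with short bowel syndrome misleads too. Several genes of a bile acid pathway are detected even where its products are nearly absent, probably because bacteria without the pathway have similar enzymes. Each test recognises a wider group than its users intend, and the surplus goes to the expected member.

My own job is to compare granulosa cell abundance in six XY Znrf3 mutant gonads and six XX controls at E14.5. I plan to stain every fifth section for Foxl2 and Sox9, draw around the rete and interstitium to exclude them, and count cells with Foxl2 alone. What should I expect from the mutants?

I too am letting a short signature name a population outside its usual setting, so anything else bearing it will be added in. Where those studies have resident strains or lookalike enzymes, I have supporting-like cells, greatly expanded and feminised in this mutant. True granulosa cells remain relatively few. I expect my count to make the mutants seem closer to ovaries than they are, though I can't say by how much. My outlines won't prevent it, since these cells appear to extend into the poles.

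I'll add Pax8, use mesonephric tubules as the positive control, and take the threshold from negative-control background, because the cells with most Foxl2 have least Pax8. Double positives get their own column. A bacterial strain can have a unique tag, but no known marker cleanly divides my two types. I'll therefore write "candidate granulosa cells" until single-cell transcriptomes from individual gonads confirm the proportions.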